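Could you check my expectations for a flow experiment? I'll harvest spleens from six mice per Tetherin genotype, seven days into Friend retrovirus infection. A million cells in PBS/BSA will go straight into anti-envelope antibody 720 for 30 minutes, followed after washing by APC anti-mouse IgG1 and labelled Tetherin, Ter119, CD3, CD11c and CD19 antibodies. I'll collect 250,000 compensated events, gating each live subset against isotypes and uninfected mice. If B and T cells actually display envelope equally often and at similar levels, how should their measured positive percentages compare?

Antibody 720 is a mouse IgG1, and you are adding it without an Fc block. B cells carry FcγRIIB while most T cells do not, so the question is whether Fc binding could make B cells look envelope-positive more often. That would require enough antibody to remain bound after washing, and to do so beyond what your controls register.

FcγRIIB has low affinity for monomeric IgG1. It holds immune complexes and aggregates well, but most free antibody comes off in the wash before the secondary is added. What remains should also appear with a concentration-matched IgG1 isotype, and because you gate each subset separately, B cells are judged against their own background.

The secondary will also recognize B cells bearing surface IgG1, but these should be a small minority at day seven, roughly a percent or so. They appear in the isotype-plus-secondary stain of the same infected spleen, as would any IgG1 complexes picked up in the mouse. Your uninfected mice additionally show any binding of 720 unrelated to infection. A slightly higher B-cell background could matter for very rare or barely stained positives, but should make little difference to a clearly stained population, and 250,000 events will give you tens of thousands of cells in each subset.

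**The measured envelope-positive percentages should be about equal in B and T cells**, within ordinary staining and mouse-to-mouse variation.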